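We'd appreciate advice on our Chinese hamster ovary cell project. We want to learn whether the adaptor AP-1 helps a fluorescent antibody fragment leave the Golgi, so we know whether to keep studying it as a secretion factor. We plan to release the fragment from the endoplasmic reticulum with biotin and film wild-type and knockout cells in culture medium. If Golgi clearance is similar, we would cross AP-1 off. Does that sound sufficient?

You could cross off a factor that your cells use. HeLa cells without AP-1 clear GPI-anchored cargo almost normally, yet take up to twice as long as controls when microtubules are removed. That pattern isn't established for hamster cells or antibody fragments, but if it applies, your movies would look falsely reassuring.

Split each line between ordinary medium and 10 µM nocodazole, which removes microtubules. Treat for four hours before adding biotin and throughout imaging. Include 100 µg/mL cycloheximide in all four samples at release.

Film for two hours, using a Golgi marker such as GalT to capture every scattered stack. Compare half-times of decline from peak, scoring arrival separately, and watch for excess tubules in untreated knockouts. Wild-type cells should slow only modestly in nocodazole. If they stall, that arm cannot answer your question.

If the knockout's defect grows or tubules are excessive, keep AP-1, report both conditions and examine sorting. If a working comparison shows neither, trust your ordinary movies and move on.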